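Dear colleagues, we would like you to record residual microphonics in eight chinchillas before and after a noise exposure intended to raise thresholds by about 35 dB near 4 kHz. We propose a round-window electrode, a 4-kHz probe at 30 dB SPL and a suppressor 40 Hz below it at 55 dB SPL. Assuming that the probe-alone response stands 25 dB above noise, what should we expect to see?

Thank you for the details. Your measure adds together sources with different timing, and such a sum can be weak however strong the sources are. Cell biologists face a milder version when they grind up whole cells and lose a signaling change confined to one membrane.

Your suppressor singles out the probe's peak region, where adjacent hair cells' currents nearly cancel. Expect a baseline residual about 18 dB below the probe-alone response, even if the spectrum is rippled. Subtraction adds about 3 dB of noise, leaving only 4 dB of headroom. Your lesion should lower the residual by roughly 15 dB, so most of that fall would be invisible and the injury would look mild.

A suppressor about an octave above the probe selects currents that are nearly in phase. With a 4-kHz probe, that residual is only about 8 dB down, but it reflects the suppressor's place, basal to your target. We therefore suggest a 4-kHz suppressor and a probe near 1.9 kHz. We'll pilot its size and inspect its phase for neural contamination. We'll then average until baselines clear the noise by at least 6 dB, and by about 21 dB if you want the whole fall measured.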